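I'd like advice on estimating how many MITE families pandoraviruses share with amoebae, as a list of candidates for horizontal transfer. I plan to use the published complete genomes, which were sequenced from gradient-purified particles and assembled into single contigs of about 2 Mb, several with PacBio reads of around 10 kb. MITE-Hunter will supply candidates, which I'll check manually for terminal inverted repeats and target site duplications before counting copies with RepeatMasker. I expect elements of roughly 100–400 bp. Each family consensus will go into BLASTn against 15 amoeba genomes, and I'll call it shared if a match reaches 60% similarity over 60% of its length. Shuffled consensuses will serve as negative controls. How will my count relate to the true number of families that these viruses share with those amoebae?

The count depends on whether the elements really reside in the viral genomes and whether your search can recognise their relatives in amoebae.

Because these viruses are grown in Acanthamoeba, I would first consider whether host DNA could have entered the assemblies and carried host MITEs with it. That would require enough host DNA to survive gradient purification, followed by false joins between host and viral sequence on both sides of an element. Residual host reads would normally be at much lower coverage and assemble separately from the 2 Mb viral contig. A 10 kb read is also roughly 25–100 times the length of your elements, so it anchors an insertion in kilobases of viral sequence. Even in the assemblies without long reads, creating a false family of dispersed copies with intact target site duplications would take repeated, improbably tidy errors. Contamination is therefore very unlikely to add a family to your list.

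Your manual checks should remove most spurious MITE predictions, and the shuffled consensuses will show how often length and base composition alone produce a passing match. Provided those controls rarely pass, few of your calls should be accidental. Families with several reasonably intact copies and conserved amoebal relatives should be recovered well. The limits are the usual ones for a similarity search: MITE-Hunter can miss very rare or decayed elements, and BLASTn loses sensitivity as identity falls towards 60%, particularly with short queries. Both lower the count, and they chiefly affect old families whose history would be hardest to establish anyway.

Your count should be close to the true number of recognisably conserved families shared with those 15 amoebae, and somewhat conservative if ancient, eroded families are included. It is a sound basis for your list of horizontal transfer candidates.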